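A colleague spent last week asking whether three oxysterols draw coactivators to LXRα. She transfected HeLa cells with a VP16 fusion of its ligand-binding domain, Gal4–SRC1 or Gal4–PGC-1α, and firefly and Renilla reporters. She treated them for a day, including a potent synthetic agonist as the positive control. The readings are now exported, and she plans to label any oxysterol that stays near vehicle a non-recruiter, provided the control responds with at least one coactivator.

Those labels could be false negatives. LXRα partners with RXR, which she did not supply. With the related receptor FXR, omitting RXR can hide SRC1 recruitment by weak agonists and PGC-1α recruitment even by potent ones, despite Gal4 anchoring the complex. A responding control therefore offers little protection. Whether LXRα behaves likewise needs testing. She should repeat both coactivators with and without unfused RXRα plasmid, titrating around 5 ng per well in 96-well plates at constant total DNA. She should compare each ligand's firefly/Renilla with its own mix's vehicle before calling anything inactive.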